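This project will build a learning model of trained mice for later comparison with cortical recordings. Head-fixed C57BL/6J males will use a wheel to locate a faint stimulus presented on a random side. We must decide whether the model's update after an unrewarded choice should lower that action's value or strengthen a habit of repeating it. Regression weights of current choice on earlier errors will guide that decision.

The customary fit to all trials would favour the habit rule, but its error repetition probably comes from disengaged, one-sided episodes, and engaged trials tend toward switching. We will therefore first classify trials with a hidden-state choice model (GLM-HMM), recognising engagement by a steep psychometric curve. Error weights will be tabulated for each state and for the pooled data. Since classification could itself introduce switching, simulated mice with changing states and no history dependence will undergo the identical procedure. We will adopt the value-lowering rule for engaged trials only if their switching exceeds that simulated level.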